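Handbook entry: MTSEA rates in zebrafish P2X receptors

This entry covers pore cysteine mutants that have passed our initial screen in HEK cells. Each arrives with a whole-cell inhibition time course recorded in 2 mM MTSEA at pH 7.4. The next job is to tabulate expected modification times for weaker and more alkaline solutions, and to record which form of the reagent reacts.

The usual calculation scales the screening rate by active reagent concentration and thiolate fraction. It fails near saturation, where slow exposure of the cysteine may limit the rate. Tenfold dilution may then only halve the rate, and extra thiolate may add nothing.

1. Record at 2 and 0.1 mM, each at pH 7.4 and 9.5. Dilution at fixed pH is essential because it separates saturation from altered chemistry.
2. Include blank sweeps, washouts and pipette cysteine. These control for rundown, reversible block and reagent crossing the membrane.
3. Measure the final pH and divide total MTSEA by 1 + 10^(pH − 8.5) to obtain the charged concentration. Subtract this from the total to obtain the neutral concentration, since either form could react.
4. Fit the time constants to τ = a + b/C for each form's concentration C. A free intercept reveals the shortest attainable time constant, a, while b/a gives the half-saturating concentration.
5. Predict times using the form that orders all conditions along one rising line. Order matters because the weakest solution can dominate the fit.
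6. Repeat for every mutant, because support for saturation is limited and its mechanism is unproven.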